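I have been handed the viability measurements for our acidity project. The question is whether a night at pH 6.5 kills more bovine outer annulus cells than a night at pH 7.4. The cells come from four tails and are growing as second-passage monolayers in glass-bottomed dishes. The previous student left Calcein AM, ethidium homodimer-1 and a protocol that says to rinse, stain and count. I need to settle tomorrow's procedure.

I will stain the dishes directly and count them as the protocol says. Outer annulus does cause trouble when it is stained as pieces of tissue. There, Calcein AM can miss living cells, probably because it struggles to cross the dense matrix, while ethidium still labels the dead. Healthy pieces can look almost wholly dead unless they are first treated with collagenase. My cells are in a single layer on glass, in contact with the dye solution. There is no dense annulus to open up, and an enzyme could detach cells that I want to count.

These are my steps for tomorrow.

1. I will set aside an untreated dish as the live control and kill another with 70% ethanol for 30 minutes.
2. I will check for floating cells and save the medium, since dead cells can detach. Then I will rinse gently with serum-free medium.
3. I will add both dyes at our usual monolayer concentrations, using the same neutral, serum-free medium for every dish, and incubate in the dark for the protocol's usual time.
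4. I will replace the stain with PBS and image straight away. Both controls will guide the exposures, which will then stay fixed.
5. I will count at least three fields per dish at positions chosen beforehand, and calculate percent viability as 100 × green/(green + red).
6. I will record total attached cells per field and count the cells in the saved medium, so that detachment does not pass for good survival.
7. I will average within each tail and condition, then compare the two pH levels as paired values across the four tails.

Provided the untreated dish is mostly green and the killed dish is red, I can read a lower green fraction at pH 6.5 as reduced viability.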